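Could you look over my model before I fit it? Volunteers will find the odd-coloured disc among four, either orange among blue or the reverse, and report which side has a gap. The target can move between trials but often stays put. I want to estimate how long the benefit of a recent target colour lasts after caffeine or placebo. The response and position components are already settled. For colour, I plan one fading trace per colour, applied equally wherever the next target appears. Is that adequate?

Keep one trace per colour, shared across the display. In sparse pop-out search, colour priming is best fitted by a rule that ignores position, which is what you have proposed.

After each trial, multiply both traces by a retention factor between zero and one, then add an increment to the trace for that trial's target colour. Run this over the whole sequence, and estimate retention and increment for each volunteer in each condition. Retention tells you how long the benefit lasts. Use the same response and position rules under caffeine and placebo.

Displays like yours do need spatial care when the thing being repeated is the response. That benefit virtually disappears one trial back if the target moves, although older responses still help at other positions. A rule with distance-graded transfer therefore fits response priming considerably better than complete transfer or none. Your question concerns target colour, however, and the graded rule brings no such advantage there.

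Fit the position-independent colour rule as planned, and compare retention between caffeine and placebo.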